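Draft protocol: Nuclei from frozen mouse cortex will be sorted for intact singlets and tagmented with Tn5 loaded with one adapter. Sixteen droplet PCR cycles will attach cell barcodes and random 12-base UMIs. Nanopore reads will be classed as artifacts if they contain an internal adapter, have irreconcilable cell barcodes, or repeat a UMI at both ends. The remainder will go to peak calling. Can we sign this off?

Comments: Frozen tissue raises fears of clumps and broken nuclei, but the sort addresses both.

One rejection rule rests on a coincidence being improbable. Such arguments hold only if the two observations arise separately. When a strand begins and ends with complementary sequences, it can close on itself, and a label at one end can be written onto the other.

In this protocol, the same adapter flanks every insert. An untagged 3′ end probably pairs with the 5′ adapter and extends across the barcode and UMI. The third rule would therefore discard properly formed molecules, up to about half the usable data, and weak peaks could vanish with them.

Expect the same UMI at both ends of most dual-barcode reads, around 80% on one platform. Sixteen cycles do not erase this, and the spare copy is useful. Sign off after these changes:

1. Delete the repeated-UMI rule, keeping the other two.
2. Extract both tags, reverse-complement one, and correct the cell barcodes against each other.
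3. Plot UMI edit distances, and cut between the peaks at zero and about 7–8, where few pairs shuffled within a cell pass.
4. Cross-correct UMIs in matched reads only.
5. Send matched, unmatched and single-barcode reads to peak calling, deduplicated by cell barcode and insertion coordinates.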